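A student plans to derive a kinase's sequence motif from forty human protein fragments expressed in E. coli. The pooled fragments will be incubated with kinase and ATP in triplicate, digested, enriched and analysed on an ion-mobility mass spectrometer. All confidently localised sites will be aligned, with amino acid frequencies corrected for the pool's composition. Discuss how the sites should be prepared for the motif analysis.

Model answer: Compositional bias is the obvious concern, but the frequency correction already covers it. More important is that a pattern will be learned from observations whose cause has not been verified. Any that arose independently of the treatment will dilute the pattern or impose one of their own.

Here these would be sites detectable without the kinase. Bacterially expressed α-synuclein can produce them, possibly through host phosphorylation, contaminating kinases or carryover. Laboratories report differing results, so for these fragments it is a possibility to be checked. If present, such sites would probably make the motif look looser than it is.

The student should first incubate the same pool with ATP alone, at least in triplicate, and digest, enrich and measure it exactly like the kinase samples. Deleting whatever the controls identify is not enough: a site detected one time in three escapes three independent controls about 30% of the time, and a real target may also have some background. Peak areas should therefore be extracted from every run and normalised to a spiked standard. Only sites reproducibly elevated over the controls, relative to replicate variation, belong in the alignment.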